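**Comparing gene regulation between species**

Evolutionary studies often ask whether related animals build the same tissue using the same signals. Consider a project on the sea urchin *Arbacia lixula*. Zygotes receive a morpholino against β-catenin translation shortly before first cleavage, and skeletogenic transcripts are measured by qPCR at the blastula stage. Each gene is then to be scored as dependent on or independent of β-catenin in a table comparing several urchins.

Before scoring any gene as independent, inject unfertilized eggs and compare them with zygote-injected and uninjected siblings. Morpholinos leave existing protein intact, and brief synthesis may be enough. In *Paracentrotus lividus*, roughly 20 minutes of β-catenin translation after fertilization gives near-normal skeletogenic transcript levels even in animalized embryos, whereas a block before fertilization abolishes expression. Score a gene lost only after egg injection as dependent, and treat unchanged expression after zygote injection alone as inconclusive. Establish the window separately for each species, or a difference in injection time could pass for evolutionary change.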